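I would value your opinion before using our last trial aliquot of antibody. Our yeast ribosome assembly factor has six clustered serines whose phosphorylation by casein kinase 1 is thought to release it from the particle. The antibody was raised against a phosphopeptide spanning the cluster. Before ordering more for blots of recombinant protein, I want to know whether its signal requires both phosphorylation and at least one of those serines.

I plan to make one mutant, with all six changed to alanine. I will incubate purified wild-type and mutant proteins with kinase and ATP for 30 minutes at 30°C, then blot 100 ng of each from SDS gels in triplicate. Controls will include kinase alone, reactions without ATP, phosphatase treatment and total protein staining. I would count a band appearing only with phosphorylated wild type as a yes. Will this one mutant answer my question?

Your question has two parts, and each has its own comparison. Wild type with and without ATP, backed by phosphatase treatment, tests whether the signal needs phosphate. Kinase-treated wild type against the mutant tests whether it needs at least one of the six serines. Removing all six together suits that wording, since single substitutions could each leave a signal supported by the remaining sites.

Could a band appear only with phosphorylated wild type for a misleading reason? Casein kinase 1 phosphorylates itself, but that band would also appear in the mutant reaction and the kinase-only lane. Degraded or underloaded mutant would show in the total protein stain. An antibody that merely preferred serine to alanine would bind unphosphorylated wild type too. Differences in folding should matter little to antibody binding after SDS denaturation.

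The substitutions could also change what the kinase does elsewhere. Casein kinase 1 often uses one phosphate to prime the next, so losing the cluster might prevent phosphorylation at an outside site that the antibody recognises. That is a less economical explanation for an antibody raised against this very cluster, and even then the signal would require both phosphorylation and those serines. It would matter if you were mapping the epitope or claiming that particular phosphates release the factor from the particle, but your purchase rests on neither claim. Further mutants would spend scarce antibody on distinctions you do not need.

As for sensitivity, 100 ng of purified protein is normally ample for a useful antibody. A completely blank blot would leave you unsure whether the antibody or the kinase had failed, but it could not give you a false yes, and triplicates protect against an isolated transfer fault.

I am confident that the pattern you specify would mean what you take it to mean. The one mutant is enough, so use the aliquot as planned and order more if you see it.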